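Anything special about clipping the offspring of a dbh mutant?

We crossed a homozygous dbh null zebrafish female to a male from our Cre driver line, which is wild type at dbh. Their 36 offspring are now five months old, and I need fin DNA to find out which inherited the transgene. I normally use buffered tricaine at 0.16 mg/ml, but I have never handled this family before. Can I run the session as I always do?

A quick answer based on the words "homozygous dbh" would tell you to halve your tricaine, and would confuse the mother's genotype with that of the fish you are clipping.

The concern applies to adults with two null copies. They often die after 0.16 mg/ml and survive 0.08 mg/ml, which is why any untyped batch that could contain them starts on the weaker solution. Had the father been a carrier, about half of your tank would fall into that category.

Your male is wild type at dbh, however, so all 36 offspring are heterozygotes, for which no such difficulty has been reported. Only their transgene status is unknown.

So yes, go ahead at 0.16 mg/ml. With a 4 mg/ml stock, that means 12 ml in 288 ml of system water. Take them individually, and cut when the fish has tipped over and stopped reacting to a light tail pinch but is still ventilating evenly. Put it directly into a labeled tank of fresh water and make sure it resumes normal swimming.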